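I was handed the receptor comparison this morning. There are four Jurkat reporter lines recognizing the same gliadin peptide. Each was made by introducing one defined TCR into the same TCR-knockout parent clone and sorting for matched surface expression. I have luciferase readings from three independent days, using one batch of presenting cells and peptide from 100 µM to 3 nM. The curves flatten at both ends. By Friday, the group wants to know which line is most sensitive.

The standard analysis is to fit a sigmoid and compare EC50s, and its weakness is that a midpoint speaks for the bulk of the responders. In a line grown from blood, a few high-avidity clones could respond far below everything else and scarcely shift it. With such material I would dilute to around 10 pM and compare the last doses above background, allowing for response size.

Could that be happening here? Each line carries one defined receptor, the parent's own TCR is gone, and expression is matched. There is no mixture of receptors in which a sensitive minority could hide. The midpoint describes the very receptor I have been asked about, so I will use EC50.

First, I will plot the raw luminescence by line and day, look for failed wells, and subtract each line's no-peptide signal.

Second, I will fit response = bottom + (top − bottom)/(1 + (EC50/C)^h), with C as peptide concentration and h as slope. Each day gets its own fit. I will leave the tops free, because a brighter line need not be a more sensitive one.

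Third, I will check residuals and the uncertainty of each midpoint. Both flat ends are in the data, so the fits should be well constrained. I will also note whether the slopes are similar, since that determines whether one fold difference describes the whole curve.

Fourth, I will compare log EC50 by analysis of variance, with line as the factor and day as a block, followed by Tukey comparisons. My replicates are the three days, however many wells each plate holds.

Finally, I will present geometric mean EC50s and their ratios with confidence intervals, listing maximal signals separately. The lowest EC50 identifies the most sensitive line, and if the best two cannot be distinguished I will say so. I can do all of this with the readings already in hand.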